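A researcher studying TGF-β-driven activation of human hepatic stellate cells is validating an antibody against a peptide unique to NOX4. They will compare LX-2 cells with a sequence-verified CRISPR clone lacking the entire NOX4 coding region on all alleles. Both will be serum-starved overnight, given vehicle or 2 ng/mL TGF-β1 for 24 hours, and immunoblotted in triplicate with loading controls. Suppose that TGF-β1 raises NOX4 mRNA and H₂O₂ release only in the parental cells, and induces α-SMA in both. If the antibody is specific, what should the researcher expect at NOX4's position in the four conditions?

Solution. Start with what each line can make. Parental LX-2 cells retain NOX4, and TGF-β1 raises both its mRNA and the release of H₂O₂. Because NOX4 is constitutively active and regulated largely through its abundance, these observations together predict more protein after 24 hours. The vehicle lane is less certain, since LX-2 cells are partly activated in culture but basal expression after serum starvation may lie below the detection limit.

Next, consider whether the knockout could retain the epitope. A small frameshift can leave truncated or alternatively spliced products, but this clone lacks the entire coding region on every allele, so there is no template for any of them. Related oxidases may still be expressed, yet the peptide is unique to NOX4. Recognition of another protein would be a failure of the specificity that the question assumes.

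Then ask whether the clone might simply have stopped responding to TGF-β1. That would weaken the comparison, because an inducible cross-reacting protein could disappear along with NOX4. The induction of α-SMA in both lines argues against this. Nor does that induction imply residual NOX4, as Smad signalling and other routes can drive α-SMA without it. The absent mRNA and peroxide responses agree with the verified deletion.

Finally, consider where to look. Full-length NOX4 is predicted to run near 67 kDa, although membrane proteins can migrate somewhat anomalously. Any such shift would affect both parental lanes alike and leave the comparison intact, while the triplicates and loading controls already guard against mistaking uneven loading for induction.

The researcher should therefore expect a faint or undetectable band in vehicle-treated parental cells, a clearly stronger band in TGF-β1-treated parental cells, and no band above background at that position in the knockout with either vehicle or TGF-β1. The two blank knockout lanes follow essentially with certainty from a specific antibody, and the parental increase is very likely, although its size cannot be predicted. The experiment is adequate as designed.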